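A microscopist would naturally assume that scanning at positive and negative voltage, then averaging, cancels the effect of surface charge. In ion-conductance microscopy, it doesn't. The pipette that senses height rides lower over strong charge of either sign, so a nearly neutral layer on a charged support still looks too thick.

Now picture two people in brain scanners, trying to press their buttons at the same instant. We count wins and call that coordination. But people reacting flat out have similar timing anyway, so a pair of racers scores well without attending to each other. In each case, we've named a number after just one of the things that drive it.

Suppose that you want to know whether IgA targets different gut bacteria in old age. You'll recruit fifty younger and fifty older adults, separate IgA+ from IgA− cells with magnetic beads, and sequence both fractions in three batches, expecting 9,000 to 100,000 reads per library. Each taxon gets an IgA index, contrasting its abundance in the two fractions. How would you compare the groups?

Notice that you're contrasting two things that you haven't examined equally hard. Coating is your thickness, or your coordination, while uneven depth is your charge, or your racing. If that unevenness goes with age, you may describe immune ageing that isn't there, or overlook some that is. Our first two errors have known mechanisms and directions. This one doesn't, so you must estimate it from your own data.

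You'll want to rarefy, and you should. But the IgA index can go on depending on the raw depth difference after both fractions are cut to the same size. So write down log2 of IgA+ reads over IgA− reads first. Test that ratio and batch by PERMANOVA on the index profiles. Then model each taxon on age group, the ratio, batch and sex, controlling the false discovery rate, and check that your hits persist among people with similar ratios.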